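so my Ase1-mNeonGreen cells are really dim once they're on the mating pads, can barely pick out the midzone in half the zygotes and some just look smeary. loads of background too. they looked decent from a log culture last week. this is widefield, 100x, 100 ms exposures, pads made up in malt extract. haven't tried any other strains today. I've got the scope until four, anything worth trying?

Try new pads first. Malt extract is autofluorescent in the green channel, and my best bet is that it's drowning a modest Ase1 signal. Make 2% agarose in EMM without nitrogen, or SPA liquid, and wash the mating cells twice in the same medium before mounting. While those set, image a cell-free patch of your current pad and a drop of water at identical settings. A much brighter pad confirms that the medium is contributing.

Next, consider stage. Many zygotes will be in horsetail prophase, when there is no spindle midzone, and Ase1 on moving cytoplasmic microtubules could look faint and smeary. Judge brightness in cells with an elongating spindle. If you can't find any, mark some positions and revisit every 10 to 15 minutes, or sample an older mating spot.

The smearing could also be optical. Use a thin, flat pad, a single layer of cells and a No. 1.5 coverslip, and check the oil for bubbles. Zygotes often sit tilted, so take about nine planes at 0.5 µm spacing. Once the background is down, try 200 to 300 ms with 2×2 binning, and find cells in brightfield to limit bleaching.

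There may also simply be less Ase1 in starved or meiotic cells. If you have growing cells of the same strain, even from a fresh plate, wash some and put them on both kinds of pad. If they look poor only on malt extract, it's the medium. If they look poor on both, check the filter, illumination and objective. If they look good on the clean pad while anaphase zygotes stay dim, the difference is probably biological.

In that case, spend the time until four getting longer-exposure snapshots. Next session, bring an untagged cross to measure cellular autofluorescence, and try deconvolution or a spinning disk if haze remains. Crossing in mCherry-Atb2 would also let you find spindles however faint Ase1 is.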